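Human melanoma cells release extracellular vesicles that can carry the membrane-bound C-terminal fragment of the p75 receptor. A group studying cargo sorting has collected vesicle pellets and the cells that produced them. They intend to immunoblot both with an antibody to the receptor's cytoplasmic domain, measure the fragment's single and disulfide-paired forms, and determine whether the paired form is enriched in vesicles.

The telling detail is that this disulfide, at Cys257 in rat numbering, joins transmembrane segments and tolerates some β-mercaptoethanol.

Let D and M be the signals that dimer and monomer should give. If fractions a and b reach their respective bands, and a fraction s of the dimer escapes reduction, then:

Observed ratio = asD / [b(M + (1 − s)D)].

Omitting reductant makes s equal to 1, leaving (a/b)(D/M). However, the unreduced fragment can smear and lose monomer, probably through aggregation. If b falls below a, the ratio is inflated, perhaps differently in vesicles and cells. Conventional 5% β-mercaptoethanol restores monomer but can push s toward zero.

We therefore need enough reductant to raise b while keeping s high. Extract both materials cold with protease inhibitors and 10 mM iodoacetamide, then use SDS buffer containing **1% β-mercaptoethanol**, with equal heating and incubation times.

This value is one laboratory's working choice, so test 0%, 1% and 5% on each material in nonadjacent lanes. Select one concentration that clears smearing and retains dimer in both. Because a, b and s remain unknown, the ratios support only relative comparisons.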